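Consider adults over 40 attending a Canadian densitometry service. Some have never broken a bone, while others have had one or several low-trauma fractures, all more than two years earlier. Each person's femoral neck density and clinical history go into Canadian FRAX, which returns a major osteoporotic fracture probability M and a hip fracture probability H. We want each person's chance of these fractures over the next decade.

Use 1.3M and 1.7H after multiple fractures, 1.3M and H after one clinical vertebral fracture, and M and H otherwise, including after an isolated hip fracture.

To see why, note that repeated or spinal fractures reflect fragility that density only partly measures. FRAX encodes every positive history identically, so that excess goes unpredicted. Within a history group, define k as observed ten-year incidence, with death as a competing risk, divided by mean predicted probability. Corrected risk is then approximately k times the prediction. The factors above estimate k, and local follow-up lets you check them.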